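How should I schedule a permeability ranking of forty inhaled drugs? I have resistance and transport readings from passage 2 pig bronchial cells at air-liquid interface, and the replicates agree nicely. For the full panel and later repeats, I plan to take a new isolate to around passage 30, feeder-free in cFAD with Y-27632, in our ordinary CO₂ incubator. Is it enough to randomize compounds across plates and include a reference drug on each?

**Best answer:** Do both, but first change where the flasks live. Your ranking needs an intact barrier, and cells taken that far in ambient oxygen almost always lift off within about two weeks of air exposure. You would be measuring drug flow through holes. Good passage 2 readings cannot predict this, and neither can normal growth or initial confluence.

Put the new isolate in 2% O₂, 5% CO₂ and balance nitrogen from its first day. Move to your ordinary incubator only for differentiation, and leave Y-27632 in the medium, since late-passage layers tend to develop gaps without it. Neither the inhibitor nor low oxygen at that stage will save a stock expanded in air.

Before booking transport assays, follow pilot inserts at your working passage for three weeks or more, with and without inhibitor. Subtract blank ohms from sample ohms and multiply by membrane area. Good cultures can hold above 1,000 Ω·cm², whereas failing ones approach baseline by day 14. Bank cells as you go and check every donor, because this advice rests on limited evidence.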